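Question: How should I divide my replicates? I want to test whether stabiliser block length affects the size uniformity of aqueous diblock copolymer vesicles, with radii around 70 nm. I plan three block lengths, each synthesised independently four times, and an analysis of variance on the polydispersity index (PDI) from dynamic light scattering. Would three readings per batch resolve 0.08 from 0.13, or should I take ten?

Best answer: The usual objection would be pseudoreplication, but four independent syntheses give you real replicates.

The harder issue is that your response variable is only loosely tied to the property in your hypothesis. Averaging removes random scatter, but leaves intact any error that depends on what a sample contains. If the treatment changes those contents, the error can emerge as a highly significant effect.

Stabiliser length could change how many small spheres or aggregates accompany your vesicles. Scattered intensity underrepresents the former and exaggerates the latter, which is probably one reason that PDI and true spread part company. You could end up confidently recommending the block length that gives the least uniform product.

The very gap you hope to resolve, 0.08 against 0.13, can point the wrong way, and falling below 0.1 does not make a batch narrow. Converting to √PDI will not rescue the analysis, as its error has no fixed size or direction.

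Keep three readings for screening, and spend the saved effort on transmission electron microscopy of all twelve batches, looking for mixed morphologies. Then obtain small-angle X-ray data at about 1% w/w, starting below q ≈ π/R, about 0.045 nm⁻¹ at your radius. Fit independent Gaussian distributions of radius and membrane thickness, with instrumental smearing included. If you have no X-ray access, size several hundred vesicles per batch, preferably by cryogenic microscopy. Either way, run your analysis of variance on the radius standard deviation divided by its mean, with one value per synthesis.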